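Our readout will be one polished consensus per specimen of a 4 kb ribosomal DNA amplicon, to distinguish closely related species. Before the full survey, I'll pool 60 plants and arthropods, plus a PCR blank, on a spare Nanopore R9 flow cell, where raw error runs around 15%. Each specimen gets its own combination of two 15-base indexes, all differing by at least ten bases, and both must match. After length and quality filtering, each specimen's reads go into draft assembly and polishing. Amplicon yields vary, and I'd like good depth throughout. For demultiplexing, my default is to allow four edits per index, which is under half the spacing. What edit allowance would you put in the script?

The case for four edits is that indexes ten bases apart cannot both lie within four errors of the same sequence. That holds for substitutions at fixed positions. An edit-based search also permits insertions, deletions and usually a sliding start, so indexes differing at ten positions can be much closer after alignment, and flanking sequence can supply a match of its own.

A random 15-base stretch falls within four substitutions of a given index about once in 10,000 tries, against once in a million for two. Adding indels, dozens of starting positions and many candidate indexes could bring spurious matches at four edits into the percent range per read end.

Requiring both indexes helps greatly if neither is ever reused. However, the plan specifies only unique combinations, and wherever specimens share an index, one wrong call can produce another valid pair. Length and quality filters would pass that read because it is a perfectly good amplicon.

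Would polishing remove the strays? In a balanced pool it should outvote them, but these yields vary. If one specimen has thirty times the reads of another, leaking just 1% supplies nearly a quarter of the weaker bin. Conserved ribosomal regions let foreign reads align, so they could seed the draft or alter the few positions separating close species. The blank might reveal leakage, but only into its own combination.

Against this stands the loss of depth. With independent errors at 15%, both indexes would pass in about 88% of reads at four edits, 68% at three and 36% at two. The spare cell's output is unknown, but an illustrative 100,000 filtered reads would still leave about 600 per specimen at two edits, and 60 for a specimen at a tenth of the average. Consensus gains generally flatten between several dozen and a few hundred reads, as systematic R9 errors take over. A looser allowance therefore adds little for most specimens, while the weak ones that could use it are the most exposed to contamination. Tightening to one edit goes too far, retaining only about 10%.

I would put two edits per index in the script, with both required to match, and protect depth by pooling the amplicons in roughly equimolar amounts.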